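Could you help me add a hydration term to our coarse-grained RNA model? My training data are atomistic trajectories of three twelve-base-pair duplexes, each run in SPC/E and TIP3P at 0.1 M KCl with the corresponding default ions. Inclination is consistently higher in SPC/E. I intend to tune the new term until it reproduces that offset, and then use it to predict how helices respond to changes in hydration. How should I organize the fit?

Trajectories like yours come from a setup in which choosing the water also chooses the ion parameters. The potassium supplied for SPC/E binds more at phosphates and in the major groove, even at equal molarity, and probably produces most of your offset. Fitting now would build ion binding into your hydration term.

First, rerun each duplex with the ion sets exchanged between solvents, keeping boxes and ion numbers matched. Use these runs only to diagnose the cause. Measure inclination in replicates, omitting two pairs per end.

Next, within each water, subtract the inclination with TIP3P ions from that with SPC/E ions. Average the two differences and deduct this from your offset. Only the remainder is a candidate target for hydration. If the differences disagree beyond noise, an additive term will miss a water–ion interaction.

Finally, count K⁺ within the first distance minimum from RNA, near 3.5 Å, and confirm that contacts and inclination both track the ion set. The supporting evidence is limited, so check each duplex. If the remainder is within noise, there is nothing to fit.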